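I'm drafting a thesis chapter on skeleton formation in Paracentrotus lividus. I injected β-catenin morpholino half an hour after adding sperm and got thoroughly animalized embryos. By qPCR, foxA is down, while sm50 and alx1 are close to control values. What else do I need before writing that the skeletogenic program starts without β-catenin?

You need to inject unfertilized eggs. Fertilization sets off β-catenin translation, and your morpholino cannot remove protein already made. In this urchin, roughly 20 minutes of production activates skeletogenic genes to near-control levels. Endoderm needs hours, so animalization and low foxA cannot show that you removed the earliest input.

Compare eggs injected before fertilization with siblings injected on your current schedule and with controls, sampling at about 10 and 15 hours. Expect only the earlier block to abolish sm50 and alx1, meaning that they require β-catenin but brief synthesis suffices.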